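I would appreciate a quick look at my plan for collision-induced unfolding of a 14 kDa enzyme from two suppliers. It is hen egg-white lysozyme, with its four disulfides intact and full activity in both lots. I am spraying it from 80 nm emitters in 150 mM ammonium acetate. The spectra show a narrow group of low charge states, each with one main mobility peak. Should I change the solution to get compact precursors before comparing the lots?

Keep your 150 mM ammonium acetate. Lowering ionic strength helps when a disordered chain is held compact by attraction between oppositely charged regions, because salt screens that attraction and yields extended, higher-charge ions. Your enzyme is active and has intact disulfides, so it is folded, and ordinary buffer concentrations will not open it that way. Exchange both lots into the same solution, keep the emitter size and gentle source settings constant, and isolate the same intense, compact, low-charge ion. Then ramp the collision voltage in replicate and compare the unfolding transitions.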